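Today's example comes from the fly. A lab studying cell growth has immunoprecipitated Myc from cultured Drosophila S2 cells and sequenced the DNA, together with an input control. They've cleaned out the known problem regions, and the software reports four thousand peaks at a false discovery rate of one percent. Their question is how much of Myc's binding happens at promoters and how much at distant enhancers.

You might think only forty of those peaks are wrong. But that one percent comes from a statistical model of read counts, and it doesn't tell you what a new ChIP would confirm. A thousand or more could lie in closed chromatin, and you should expect most of those to fail at the bench. Where do they tend to be? Far from promoters. Count everything, and you exaggerate the very enhancer share you set out to measure.

Myc binds DNA that is already open, so use that knowledge. Fetch a DNase sensitivity map from S2 cells, or from a closely related line. Take the 250 bases with the greatest enrichment in each peak. If they overlap a sensitive region, the peak stays. Otherwise, it goes in another file. Now count your promoters and enhancers.

You'll lose a few real sites, and this hasn't been tested broadly, so look in that other file. It should be much poorer in Myc motifs and active histone marks. If it isn't, question your map or the filter itself. And never do this for something like HP1, which belongs in heterochromatin.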